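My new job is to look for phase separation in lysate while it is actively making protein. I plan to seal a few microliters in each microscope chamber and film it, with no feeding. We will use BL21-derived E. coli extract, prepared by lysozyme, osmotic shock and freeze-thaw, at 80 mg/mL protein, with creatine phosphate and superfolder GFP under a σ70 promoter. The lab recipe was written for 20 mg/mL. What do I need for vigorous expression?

A sealed chamber is a batch reaction, and denser extract needs more nucleoside triphosphates (NTPs). Copying the recipe would cost me about four fifths of the dilute yield. Of the two explanations, faster nucleotide consumption is the better bet, with NTPs mopping up excess magnesium as the runner-up. Doubling NTPs roughly triples the dense yield, and tripling them adds nothing more. I'll load 2.0 mM each of ATP and GTP and 1.34 mM each of CTP and UTP, and halve those amounts for dilute controls, which the supplement would inhibit.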